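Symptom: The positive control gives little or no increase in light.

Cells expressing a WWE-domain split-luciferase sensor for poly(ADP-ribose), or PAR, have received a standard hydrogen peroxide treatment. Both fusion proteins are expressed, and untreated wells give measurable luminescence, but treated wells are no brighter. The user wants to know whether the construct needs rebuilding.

Likely cause: The peroxide is too concentrated. Immunoblot doses of several hundred micromolar overshoot this reporter about tenfold. With a 30-minute exposure, expect increasing light from around 12.5 to 50 µM and suppression thereafter.

Remedy: Reduce the dose before rebuilding anything. For a quick check, try 50 µM, or 25 µM for extra margin. Preferably, cover about 3–200 µM in twofold increments and work where the curve is rising. After 30 minutes, exchange the medium for medium with 150 µg/mL D-luciferin, allow four minutes, and read.

Verification: Treat a matched nonbinding control, with R163A in the N-terminal fragment's WWE domain, identically. Take the ratio of treated to vehicle means for each line. If only the sensor rises, it is detecting PAR. If both fall, the treatment is disturbing the readout. A blank immunoblot at these low doses does not contradict the sensor, which is more sensitive.

Limits: The ceiling is established for only one line with D-luciferin, and some cells barely respond to peroxide. Retitrate when conditions change, or try a few hundred micromolar methyl methanesulfonate.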